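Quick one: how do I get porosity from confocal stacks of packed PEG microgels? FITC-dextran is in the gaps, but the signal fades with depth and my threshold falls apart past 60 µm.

Threshold each slice separately, so the cutoff follows the fading signal. In Fiji:

- Apply a median filter with a radius of 1 to 2 pixels.
- Run Auto Threshold with Otsu, ticking "Stack" and leaving "Use stack histogram" off.
- Divide bright voxels by total voxels to get porosity, skipping the first bead diameter above the coverslip, where packing is atypical.

Check the masks against the raw images and plot porosity against depth. Crop where edges blur or the plateau drifts, since several good 60 µm stacks beat one noisy deep one. If you need more depth, use a water immersion objective and ramp laser power with z. If the beads themselves glow, switch to 2 MDa dextran, as smaller sizes can enter PEG and inflate the result.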